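To rank winter cereals for hardiness, breeders freeze and thaw leaves and measure their chlorophyll fluorescence. The freezing programme is fixed, yet leaves gathered in late winter predict survival better than freshly hardened ones, possibly because their photosynthetic membranes must first experience natural frosts.

Something comparable happens when bacteria deliver DNA to diatoms, a kind of single-celled alga. Diatoms previously grown with a little rich broth yield more colonies than equal numbers grown without it, perhaps through altered physiology. In both cases, the state in which living material enters a standard procedure shapes what comes out.

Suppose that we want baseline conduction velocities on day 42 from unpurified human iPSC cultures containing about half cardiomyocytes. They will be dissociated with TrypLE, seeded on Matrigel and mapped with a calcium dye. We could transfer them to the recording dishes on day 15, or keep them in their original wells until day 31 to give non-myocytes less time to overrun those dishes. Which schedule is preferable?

Both schedules test cells of one age, but the cells enter replating with different pasts. Time in the original well corresponds to the leaf's winter or the diatom's growth plate, and replating to the freezing or DNA transfer. The comparison supplies neither mechanism nor direction. Waiting improves the leaf assay, whereas these cardiomyocytes, for unknown reasons, can lose much of their ability to reconnect at around day 20. The later schedule would probably give clustered sheets and a falsely low baseline.

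Choose day 15, because age at dissociation counts independently of age at measurement. Days 12-18 are suitable once coordinated beating appears. Use about five minutes of TrypLE at 37°C, and seed in RPMI/B27 with 10 µM Y-27632. Mapping requires at least ten days of recovery, and here the cells should spend all 27 remaining days in the recording dishes.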